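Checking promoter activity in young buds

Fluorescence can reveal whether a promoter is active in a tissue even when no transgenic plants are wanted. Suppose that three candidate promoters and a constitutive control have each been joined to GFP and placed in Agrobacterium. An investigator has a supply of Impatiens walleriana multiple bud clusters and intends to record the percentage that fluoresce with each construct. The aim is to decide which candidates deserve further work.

The customary assay allows two or three days of co-culture, which in these clusters gives so little expression that a good promoter can appear inactive. Allow six or seven days instead. To prevent overgrowth during that time, drain the inoculated clusters and keep ten per 100 mm dish on filter paper bearing only about 40 µL of inoculation medium, without agar, in darkness at 24°C. Score all constructs at the same interval after inoculation. Because evidence for this duration is limited, first check several durations with the constitutive control.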